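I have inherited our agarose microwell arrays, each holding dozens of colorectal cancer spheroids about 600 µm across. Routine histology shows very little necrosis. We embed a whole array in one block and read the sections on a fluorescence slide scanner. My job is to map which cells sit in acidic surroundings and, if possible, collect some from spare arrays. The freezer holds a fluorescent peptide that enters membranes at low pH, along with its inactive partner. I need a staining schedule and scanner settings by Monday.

My instinct is to set the exposure on the spheroid edge, since a membrane-binding peptide ought to get stuck there and barely reach the middle. But this is pH-low insertion peptide (pHLIP) variant 3, and after a day that ranking is backward. Inserted peptide is probably retained, so even partial insertion accumulates enough to outweigh limited penetration. I should expect a moderate rim in the outer 50 µm, a trough at roughly 50-100 µm, and a much brighter core. Exposing for the edge could saturate the very region I want.

Here is what I need to do.

1. I will choose spheroids of at least 500 µm with minimal necrosis and incubate them intact with 2 µM probe for 24 hours.
2. I will treat a parallel array identically with K-pHLIP, the partner that cannot undergo acid-driven insertion. Similar rim labeling with both would point to adsorption.
3. I will wash, fix in 4% paraformaldehyde, and cut 5 µm cryosections. Spheroids sit at different heights, so I must find the equatorial section of each or risk missing its core.
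4. I will set the exposure on the brightest cores, subtract background, and plot intensity against depth in 20 µm bins.
5. If the dyes differ, I will calculate S(d) = P(d) − K(d) × P(rim)/K(rim), where P is probe intensity, K is control intensity, and d is depth.
6. I will mark as acidic the region beyond the trough where only the probe rises.
7. For collection, I will label live spheroids with both peptides in different colors, dissociate them, compensate for spectral overlap, and sort probe-positive, control-negative cells. Probe-negative cells will be my comparison. A probe-only gate would admit rim cells.

This pattern is known from one colorectal line, so I must find our own boundaries. If cores are dim, I will vary incubation time and spheroid size to separate poor delivery from weak acidification. I cannot quote pH values without independent calibration.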